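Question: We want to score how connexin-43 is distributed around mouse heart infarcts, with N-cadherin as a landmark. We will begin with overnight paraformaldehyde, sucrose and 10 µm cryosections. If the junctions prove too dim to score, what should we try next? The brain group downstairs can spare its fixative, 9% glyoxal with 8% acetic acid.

Best answer: That fallback earned its reputation in another organ. Success there shows that the mixture suits that organ, without showing that each component is needed, or even harmless, elsewhere.

In mouse heart, limited evidence indicates that this mixture stains junctions about as poorly as overnight paraformaldehyde, and also shrinks the muscle and makes it brittle. Nobody knows why. You could mistake a second failure for absent protein, and the widened gaps for infarct damage.

Try plain 3% glyoxal next: 3.75 mL of 40% stock plus 46.25 mL of PBS, perfused and then left on overnight at 4°C. Omit ethanol and acid altogether, since even 0.8% acetic acid costs N-cadherin most of its contrast. Check an eosin-stained section for gaps between healthy fibres, and try any additive only singly, alongside the plain version.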